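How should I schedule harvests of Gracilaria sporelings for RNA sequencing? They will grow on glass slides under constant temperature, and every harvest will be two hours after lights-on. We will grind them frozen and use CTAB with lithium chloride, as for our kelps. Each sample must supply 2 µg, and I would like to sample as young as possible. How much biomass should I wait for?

Best answer: Daily expression rhythms would be most people's concern, but your fixed harvest hour controls for them. What needs examining is a schedule built on a protocol borrowed from another lineage. Purification that pays off in one organism can simply drain RNA from another, probably because the extra handling continues to cost material after its benefit has gone.

Kelps have abundant phenolics and alginate, whereas Gracilaria appears to carry less that interferes, despite its agar. You could wait for several times the necessary biomass and miss the early stages altogether.

With ordinary tissue from agar producers, quick guanidine lysis and a silica column give about 10 µg per 150–200 mg, at least four times the CTAB yield and generally more intact. That is only a lead for sporelings. Grow a spare batch, grind it together, and compare a standard guanidine plant column kit with CTAB in triplicate. Require a 28S/18S ratio of at least 1.0, then calculate your harvest mass from the better method's yield per milligram.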